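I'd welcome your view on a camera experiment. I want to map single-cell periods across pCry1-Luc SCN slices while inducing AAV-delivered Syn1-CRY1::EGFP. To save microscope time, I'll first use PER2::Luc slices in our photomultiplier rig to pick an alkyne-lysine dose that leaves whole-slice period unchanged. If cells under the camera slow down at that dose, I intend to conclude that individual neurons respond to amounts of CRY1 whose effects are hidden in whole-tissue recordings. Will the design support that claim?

It will not, because you change mouse line when you change instrument. With this induction, 1 mM leaves PER2::Luc slices looking like vehicle controls but lengthens whole pCry1-Luc slices by about an hour. At 10 mM, expect a little over an hour in PER2::Luc and around two in pCry1-Luc, sometimes one and a half. Your cells could slow simply because their entire slice does. The PER2 fusion might contribute to the difference, but so might CRY1 expression or genetic background.

Here is how I would proceed.

1. Make the central comparison within pCry1-Luc. Sum the light over each imaged slice and compare that trace's period change with those of its own cells. This matters more than anything else below.

2. Before using the photomultiplier results to choose imaging doses, transduce both lines with a single virus batch and run them together on that rig. Include vehicle, 1 mM and 10 mM, however inert the low dose looks in PER2::Luc.

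3. Size the pCry1-Luc 1 mM group to detect a bit less than an hour. Add slices at 10 mM, where damping will leave some without a measurable period.

4. Subtract each slice's baseline period from its induced period, and compare with its own line's vehicle group.

5. Image EGFP with identical settings at the same interval after induction, as it keeps accumulating for days.

6. Plot period change against both dose and EGFP. If the lines differ at equal signal, calibrate them separately, without taking that as proof against the fusion. If they agree only at equal signal, choose doses by expression. If they agree at equal doses, with enough precision to have revealed a gap, apply no correction.

Then book the microscope, and claim a hidden cellular response only if cells shift relative to vehicle while the summed rhythm of those same slices demonstrably holds its period.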